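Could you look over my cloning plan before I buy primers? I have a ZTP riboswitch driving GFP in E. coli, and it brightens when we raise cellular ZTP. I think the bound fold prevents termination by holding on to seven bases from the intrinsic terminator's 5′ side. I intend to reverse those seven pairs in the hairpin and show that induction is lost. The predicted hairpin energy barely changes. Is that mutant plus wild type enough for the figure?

I'd expand the order, because a bright result from that mutant would be uninterpretable. Reversing just four pairs near the loop can make a terminator leak, however reassuring its predicted energy. That number is known from only one hairpin, so measure your own limit.

Start at the loop end of the seven and reverse one pair, two, three and so on. Do likewise from the other end. For each mutant and wild type, also delete the aptamer along with the upstream antiterminating strand. Those deletions reveal whether you've hurt the terminator.

Run everything together, with the intact switches at basal and raised ZTP. For each deletion, divide its fluorescence by that of a matched terminator-free reporter, after subtracting cell background from both. Trust only mutants whose ratio stays near wild type's, given your error bars and induction range.

Your figure should show the smallest trusted mutant from each direction that stays dim in both conditions. If a switch and its deletion are both bright, blame the hairpin. If only the switch is bright, suspect a new fold involving upstream sequence.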